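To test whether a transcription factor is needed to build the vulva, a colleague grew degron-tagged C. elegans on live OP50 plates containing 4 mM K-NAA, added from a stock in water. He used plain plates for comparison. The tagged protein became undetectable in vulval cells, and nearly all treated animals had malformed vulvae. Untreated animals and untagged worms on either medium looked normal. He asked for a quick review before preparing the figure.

Keep the plain plates as the control and plot the fraction of abnormal animals per replicate. Unequal feeding is a concern when lawns grow on high doses of IAA or NAA delivered in ethanol, which also require a matched solvent control. He used the potassium salt in water, so there is no free acid stock or ethanol to account for. A weak or absent defect would have warranted trying IAA too, but this one is strong, depends on the tag and accompanies verified depletion. He can report that normal vulval development requires the factor.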